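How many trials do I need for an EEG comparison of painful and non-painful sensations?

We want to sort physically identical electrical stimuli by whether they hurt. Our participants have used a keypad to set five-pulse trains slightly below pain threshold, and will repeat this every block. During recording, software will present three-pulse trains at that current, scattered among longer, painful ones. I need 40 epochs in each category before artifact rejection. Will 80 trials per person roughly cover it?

Probably not, because that assumes an even split. Self-chosen currents can hurt considerably more under software delivery. Despite your subthreshold target and shortened train, something like three quarters could be painful, leaving only 20 non-painful epochs. Resetting each block doesn't remove the bias, and higher settings can accompany higher ratings.

The size is uncertain, so pilot your full recording sequence and measure the painful fraction, p. If it is well above half, try two pulses or a lower target, then check again. Budget at least 40 divided by the smaller of p and 1 − p.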